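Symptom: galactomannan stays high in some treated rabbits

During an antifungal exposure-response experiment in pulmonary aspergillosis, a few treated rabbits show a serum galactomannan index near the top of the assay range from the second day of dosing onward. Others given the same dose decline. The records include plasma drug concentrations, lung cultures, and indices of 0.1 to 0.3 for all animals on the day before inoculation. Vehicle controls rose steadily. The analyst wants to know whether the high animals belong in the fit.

Keep them in. A high plateau is uninterpretable when the rabbit was already strongly positive before infection, which is why baseline results should be read before allocation, while replacement is possible. These rabbits were all below the usual 0.5 threshold the day before inoculation. Their signal appeared afterward, so read it as poorly controlled infection. They need no exclusion or baseline correction.

Proceed with the ordinary analysis. Use a linked pharmacokinetic-pharmacodynamic model to estimate every animal's exposure, final index, and area under the index curve. Fit each response to E = E0 − Emax × X^H/(X50^H + X^H), in which E0 is the response without treatment, Emax the largest reduction, X exposure, X50 the half-maximal exposure, and H the slope.

Work from individual exposures, since rabbits given the same dose can reach different concentrations, and compare the profiles with lung cultures as usual. Removing these animals would discard real poor responses, flatter the drug, and risk setting the exposure target too low.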